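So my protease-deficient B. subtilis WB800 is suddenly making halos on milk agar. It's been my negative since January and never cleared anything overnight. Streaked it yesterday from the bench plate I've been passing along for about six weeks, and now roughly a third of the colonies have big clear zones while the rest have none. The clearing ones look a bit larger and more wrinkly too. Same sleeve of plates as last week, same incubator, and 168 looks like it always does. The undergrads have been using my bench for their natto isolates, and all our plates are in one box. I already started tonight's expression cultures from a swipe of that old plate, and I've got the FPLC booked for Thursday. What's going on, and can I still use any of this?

Your bench plate is almost certainly contaminated, most likely with a natto isolate. Those are B. subtilis too, and large, wrinkly, strongly clearing colonies fit them well. WB800 has eight protease genes knocked out, so reversion isn't a realistic explanation.

Discard tonight's cultures. A swipe will have carried both strains, and even a small natto population could degrade your protein. Antibiotic selection may have held it back, but I wouldn't stake a purification on that.

Streak your expression strain from the freezer tonight, on its selective medium and on milk agar. Tomorrow, start from a single colony, patch it onto milk, and plate the culture again at harvest. Keep Thursday if that leaves enough expression time, and otherwise swap the slot now.

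If there's no frozen stock, pick a well isolated colony without a halo from yesterday's streak and purify it twice. Confirm its resistance markers and any plasmid, ideally with PCR across one protease deletion, then freeze it. You can grow a starter alongside those checks to save a day. Touch a wrinkly colony with a toothpick too, since sticky threads would support natto.

Recheck any recent results that relied on that plate, particularly preps with unexplained degradation. From now on, restreak from the freezer every week or two, and give the undergrads their own box.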